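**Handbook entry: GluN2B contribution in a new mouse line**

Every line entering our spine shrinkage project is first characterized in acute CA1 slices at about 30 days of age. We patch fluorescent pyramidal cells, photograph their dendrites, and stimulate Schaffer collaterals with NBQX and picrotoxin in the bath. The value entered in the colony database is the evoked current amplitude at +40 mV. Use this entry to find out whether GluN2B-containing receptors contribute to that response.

The recorded value is receptor current, so ordinary Ro 25-6981 inhibition is appropriate. A glutamate-site competitor is needed for outcomes such as shrinkage, where agonist binding can signal without ion flow.

1. Record a stable baseline, because rundown can resemble inhibition.
2. Apply 1 µM Ro 25-6981 until the response levels off, because block develops slowly.
3. Calculate 1 − (drug amplitude/baseline amplitude) and compare it with vehicle to account for time.
4. Report any additional reduction as a GluN2B contribution, because the drug acts directly on what you measured.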